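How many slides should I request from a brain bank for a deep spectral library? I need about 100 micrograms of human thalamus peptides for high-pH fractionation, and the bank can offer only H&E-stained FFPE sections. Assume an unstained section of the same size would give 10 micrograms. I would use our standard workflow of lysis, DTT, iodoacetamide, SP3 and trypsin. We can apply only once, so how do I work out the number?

Divide the peptide you need by the yield per section, but fix your workflow first, because it can change the answer fivefold. H&E-stained FFPE brain loses up to 80% of its peptide yield when reduction and alkylation precede SP3. Your assumed 10 micrograms could become 2, turning ten slides into fifty.

Instead, load the untreated lysate onto the beads and wash. Next add DTT in digestion buffer, follow with iodoacetamide, and finish with trypsin. Your usual lysate concentrations and incubation times are a reasonable place to start. Stained sections then give roughly what unstained ones do, which puts you back at 100 ÷ 10, or ten slides.

Since you get one application, firm up that denominator with spare brain tissue. Run split lysates of matched stained and unstained sections through both orders, and measure micrograms recovered per equal amount of tissue. A good protein count from a fixed-mass injection tells you nothing about whether you will have enough to fractionate.

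On your present assumption, switch to cleaning up first and request ten slides plus a few for variation and handling.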